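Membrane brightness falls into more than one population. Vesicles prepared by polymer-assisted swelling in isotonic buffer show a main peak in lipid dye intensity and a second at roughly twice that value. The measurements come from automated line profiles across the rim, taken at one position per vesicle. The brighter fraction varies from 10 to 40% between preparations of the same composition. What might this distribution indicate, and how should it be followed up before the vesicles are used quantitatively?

The brighter population most likely has two bilayers too close together to resolve, from touching neighbours or bilamellar vesicles. In saline, vesicles on PVA tend to grow as crowded, attached domes that tapping releases in clusters, so the proportion can depend on film thickness and harvesting.

First, check whether the bright profiles cross contacts, and reanalyse isolated vesicles using the background-subtracted median around the whole equator, since single profiles are also sensitive to polarisation and focus. If both peaks persist, include 0.5% NBD lipid and add fresh, buffered, osmotically matched dithionite at about 10 mM. Unilamellar vesicles should quickly lose half their signal and bilamellar ones about a quarter. Complete loss indicates leakage.

For either cause, spread less lipid, more evenly, and harvest by pipetting gently just above the film, without tapping or sonicating. Electroformation is an alternative at low salt. For quantitative work, keep only isolated vesicles in the lower peak, using a gate set for each preparation at fixed imaging settings, and report the excluded fraction.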